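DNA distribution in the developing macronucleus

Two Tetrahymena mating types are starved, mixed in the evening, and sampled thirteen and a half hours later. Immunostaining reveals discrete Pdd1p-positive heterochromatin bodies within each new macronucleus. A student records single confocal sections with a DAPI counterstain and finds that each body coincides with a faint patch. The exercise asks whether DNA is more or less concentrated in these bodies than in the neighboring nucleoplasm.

Despite appearances, it is probably more concentrated. The bodies stain poorly with DAPI but brightly with an antibody against DNA. The reason remains unknown, so other dyes may mislead as well.

Use a sequence-independent anti-double-stranded-DNA antibody as the principal label. Within Pdd1p-defined outlines, calculate R = (body mean − background) / (nucleoplasm mean − background). Report R for both labels, expecting values above 1 for antibody and below 1 for DAPI. These describe relative staining only. Since the evidence is qualitative, corroborate it by locating an eliminated repeat with fluorescence in situ hybridization.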